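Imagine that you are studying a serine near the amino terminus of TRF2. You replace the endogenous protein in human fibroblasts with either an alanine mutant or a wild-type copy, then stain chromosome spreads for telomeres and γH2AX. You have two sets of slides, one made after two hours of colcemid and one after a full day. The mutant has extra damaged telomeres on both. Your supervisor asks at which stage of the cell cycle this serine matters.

It is tempting to call the first set interphase damage and the increase mitotic damage. But why should a mitotic chromosome tell you about interphase? It does so only because telomeres normally withstand about four hours of arrest. That delay depends on TRF2, which you have just changed. If it has shrunk, you could assign the whole early excess to the wrong phase.

So go and look at interphase. Count damaged telomeres in untreated nuclei, including a knockdown without rescue to show that you can detect damage and that wild-type protein suppresses it. Then, for each replicate, take mutant minus wild type three times: in nuclei, in two-hour spreads and in full-day spreads.

Are the nuclei raised? Then some of those early foci may be inherited. Are they normal, although the two-hour spreads are raised? Then the evidence points to faster deprotection within mitosis.

Remember that we infer this timing from fixed cells, and from few alleles. A brief defect in late G2 could hide among unstaged nuclei. To check, score G2 cells and try shorter arrests.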